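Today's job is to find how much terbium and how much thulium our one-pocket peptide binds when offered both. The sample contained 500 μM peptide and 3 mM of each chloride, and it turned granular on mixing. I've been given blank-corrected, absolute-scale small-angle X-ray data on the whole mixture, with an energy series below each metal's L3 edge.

With twelve ions available per pocket, these granules may hoard chloride salts beyond anything the blank accounts for. Treating them as one peptide–metal material could exaggerate binding around ten times.

So my spheres get three ingredients: complex, peptide-free salt and water. At each edge I'll fit all three scattering terms with n_Ln = xn₁ + n₂, where n₁ counts complexes and n₂ salt units per volume. Only x represents binding.

The salt's share is inferred, so I'll trace chi-squared along x under sensible density limits. If it's flat, I'll trust washed-pellet metal and peptide assays instead.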